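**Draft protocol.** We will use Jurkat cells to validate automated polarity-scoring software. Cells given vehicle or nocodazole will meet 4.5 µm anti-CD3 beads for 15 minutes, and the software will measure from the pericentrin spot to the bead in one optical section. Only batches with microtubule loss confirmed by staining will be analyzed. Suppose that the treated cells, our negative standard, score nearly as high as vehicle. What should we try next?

**Comments.** An inactive drug would be the natural suspect, but your staining requirement excludes it. Consider instead that a gap can close from either end. Where a cell can pull its target inside, the target may arrive beside a stationary organelle, and a distance alone won't say which one travelled.

Jurkat cells can efficiently engulf these beads, and one optical section can miss it. If uptake continues under the drug, your negative standard will contain short distances with no surface synapse. You might reject software that measures correctly, or tune its threshold to an artifact. Uptake would need confirming as the explanation in your samples, but the validation belongs on a flat stimulus in any case.

1. Leave the threshold alone. Take z-stacks with a cortical actin marker, and record the fraction of beads engulfed or deeply wrapped in both groups.
2. For the new standards, coat glass chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C.
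3. Give cells 1 µg/ml mouse anti-CD3 for 20 minutes on ice, then 15 minutes in the chambers at 37°C, maintaining drug or vehicle.
4. Fix, stain with phalloidin and a rabbit centrosome antibody, and collect stacks of at least 70 cells per condition.
5. Have the software require a centrosome that is centered and at the glass, setting its cutoff from cells on a non-activating adhesive surface.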